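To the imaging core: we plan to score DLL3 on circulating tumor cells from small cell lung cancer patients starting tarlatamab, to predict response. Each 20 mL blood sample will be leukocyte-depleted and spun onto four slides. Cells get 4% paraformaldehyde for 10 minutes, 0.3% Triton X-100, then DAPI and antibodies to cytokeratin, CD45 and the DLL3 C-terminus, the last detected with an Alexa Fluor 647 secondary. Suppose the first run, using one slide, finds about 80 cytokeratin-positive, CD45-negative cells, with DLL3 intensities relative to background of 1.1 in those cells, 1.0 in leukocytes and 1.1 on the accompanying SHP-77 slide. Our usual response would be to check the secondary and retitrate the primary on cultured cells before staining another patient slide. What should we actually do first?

The SHP-77 slide tells us where to start. That line expresses DLL3 well, so a reading of 1.1 means we have failed to detect the protein where we know it is present. The patient's tumor could be DLL3-low, but these 80 cells cannot tell us that. Nor can we blame leukocyte depletion or time in the blood tube, since neither would explain a blank slide of cultured cells.

Before we retitrate, we should ask whether something in the preparation would make every antibody concentration fail. The DLL3 C-terminus is cytoplasmic, so access matters, but we permeabilized, and the cytokeratin staining shows that antibodies get inside. Fixation could mask the epitope, although ten minutes in 4% paraformaldehyde is mild and gives us little reason to begin with antigen retrieval. Could Triton have removed the protein? It can extract membrane proteins from lightly fixed cells, and surviving cytokeratin is no reassurance because it is largely insoluble. Still, many transmembrane proteins stain well after this treatment, so the risk earns one extra well and does not justify a new protocol.

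We might also wonder whether DLL3 is too scarce to see without amplification. Its surface abundance is low, but permeabilization also exposes the intracellular pool, and a working antibody with a bright secondary should have a fair chance in SHP-77. Amplifying now would mean building on reagents we have not shown to work. That leaves the ordinary explanations: a mismatched or degraded secondary, wrong far-red settings, or a primary that is too dilute or unsuited to immunofluorescence. Nothing we have seen excludes these, and testing them costs no patient material.

I am fairly confident that the usual response is the right one, though we cannot yet name the faulty step. We first confirm that the secondary matches the primary's host species and gives a far-red signal with a proven primary, then retitrate the DLL3 antibody on SHP-77, including one well with saponin in place of Triton. The other three patient slides wait until the control stains convincingly.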